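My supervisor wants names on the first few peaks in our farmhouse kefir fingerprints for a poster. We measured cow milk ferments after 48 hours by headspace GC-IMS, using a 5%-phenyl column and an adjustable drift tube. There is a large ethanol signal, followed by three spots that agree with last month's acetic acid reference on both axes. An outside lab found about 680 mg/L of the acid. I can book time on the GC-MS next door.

A quick annotation could credit acetic acid with signals from ethyl acetate and diacetyl, leaving two important aromas off the poster. Together they can mimic three acid peaks, and the acid can be undetectable in kefir near 700 mg/L. Other labs have mixed results, with some resolving all three, so I must check our setup.

I will first run acetic acid, ethyl acetate, diacetyl and ethanol in separate vials, before calling anything a monomer, dimer or trimer. Ethanol can tail for 100 seconds or more at about 1.05 and 1.14 times the reactant ion drift time.

Then comes the test that counts most. I need a similar milk ferment with little yeast activity and at least 680 mg/L of assayed acid, or our own kefir spiked with acid at matched pH. Real acid peaks should appear in the former or grow in the latter. If they do, the assignment gains support. Otherwise, I will tentatively rename only spots matching our ester or diacetyl standards, state the overlap and quote the outside lab for the acid.

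On the GC-MS, I will scan low enough to include m/z 43 and 45. Starting above 47 to dodge ethanol would lose the acid's strongest ions and the ester's main one. Diacetyl should be easier to confirm.

Only if the standards overlap will I step the drift tube from 60 to 140 °C, within its rating, using 50 ppm acid mixed with 0.1 ppm diacetyl. Heat moves diacetyl to shorter drift times relative to the acid, so it may leave one acid peak and land on another. I will cover the range, watch for a mixed dimer and take the coolest clean setting, possibly around 120 °C. Heating adds noise and may not improve sensitivity.

Last, I will repeat the standards at that setting and confirm separation in our most alcoholic kefir, checking ethyl acetate on its own. Persistent overlap would send me to a polar column.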